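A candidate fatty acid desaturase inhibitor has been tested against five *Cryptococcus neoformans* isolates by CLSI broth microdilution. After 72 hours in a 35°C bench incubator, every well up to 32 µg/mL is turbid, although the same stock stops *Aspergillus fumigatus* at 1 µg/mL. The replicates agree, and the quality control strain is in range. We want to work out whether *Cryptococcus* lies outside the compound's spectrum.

Start with what produces a minimum inhibitory concentration (MIC). Growth stops when the drug disturbs lipid supply more than the membrane can tolerate. Cryptococcal membranes are remodeled by CO2, which makes up about 0.04% of air and about 5% in tissue. The MIC can therefore depend on atmosphere:

MIC in CO2 = MIC in air / S.

Repeats in air contain no information about the shift S, so it must be measured. Fill two dilution plates from one suspension, at 1,000 cells/mL in RPMI-MOPS without serum or Tween 80. Hold both at 35°C for 72 hours, one in air and one in 5% CO2. Confirm control growth and pH, then read complete inhibition against each plate's own control.

Divide the air MIC by the CO2 MIC to obtain S, here a lower bound, and trust a reproducible value of four or more. Keep *Cryptococcus* if its CO2 MIC approaches the *Aspergillus* value, and deprioritize it if both plates show no activity. The evidence covers few compounds and the membrane explanation is unproven, so measure S for every candidate.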